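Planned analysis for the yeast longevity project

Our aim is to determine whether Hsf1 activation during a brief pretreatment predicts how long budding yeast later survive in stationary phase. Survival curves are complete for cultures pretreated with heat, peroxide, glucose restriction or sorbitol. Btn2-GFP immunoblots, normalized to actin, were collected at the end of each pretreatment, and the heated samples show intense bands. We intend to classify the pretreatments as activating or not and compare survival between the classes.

A reporter band arises when one promoter fires and its protein accumulates, and the success of that chain can depend on the stress. Btn2-GFP can show heat and glucose restriction while staying almost unchanged in peroxide. Synthetic HSE-lacZ can show heat and peroxide while scarcely reflecting restriction. Our blots alone could thus put peroxide in the wrong class, and requiring lacZ confirmation could misplace restriction too, distorting the survival comparison.

Classification will therefore wait until we have added HSE-lacZ and Hsp26-GFP strains in the same background. All three reporters will receive every pretreatment at OD600 0.2-0.8, over doses and durations that include those used for survival. Fold induction will be the treated value divided by its equally handled mock. Support for the expected pattern is limited and inconsistent across groups, and this series will test it locally.

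A pretreatment will count as activating if any reporter rises repeatably at the exposure used and that rise depends on intact heat shock elements in its promoter. Pretreatments that move no reporter will be labeled "activation not detected." We will fix these labels before comparing survival.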